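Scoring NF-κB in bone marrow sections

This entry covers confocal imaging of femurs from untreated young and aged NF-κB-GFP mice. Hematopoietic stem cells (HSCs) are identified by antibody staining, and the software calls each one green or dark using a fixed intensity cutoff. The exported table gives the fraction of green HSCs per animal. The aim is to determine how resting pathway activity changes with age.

1. Reserve fresh marrow from the opposite leg for endogenous assays. Measure phospho-p65 in pooled Lin− Sca-1+ c-Kit+ (LSK) cells, and Il6 mRNA and surface IL-6R and TLR4 in HSCs. This matters most because the green fraction can fall as signaling rises. Imaging misses both dim cells and activated cells that have lost HSC markers.

2. Score multipotent progenitors separately. An age-related shortfall confined to HSCs is consistent with selective departure.

3. Incubate LSK aliquots for eight hours with or without 200 ng/ml LPS plus 1 µg/ml Pam3CSK4. Weak induction warns that dark cells may have a silenced reporter or a defective pathway.

4. Plate 500 green or dark HSCs per age in methylcellulose, then replate 5,000 cells on day twelve. Compute 1 − (green secondary colonies / dark secondary colonies). A larger value in aged mice supports loss of activated cells, which a fixed section cannot show.

5. State the direction of signaling from step 1. Describe departure as a hypothesis until fate tracing confirms it, because evidence is sparse and more sensitive reporters may behave differently.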